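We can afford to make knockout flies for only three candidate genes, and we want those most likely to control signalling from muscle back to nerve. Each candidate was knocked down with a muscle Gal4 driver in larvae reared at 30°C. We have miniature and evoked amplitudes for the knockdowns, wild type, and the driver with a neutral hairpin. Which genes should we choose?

Evoked amplitude equals quantal size times quantal content, so content is mean evoked divided by mean miniature amplitude. Set wild type to 1. If the driver lowers size to about 2/3, compensation raises content to 3/2. Blocking compensation returns content to 1, so demanding a difference from both controls discards the genes you want.

Instead, express size and content as ratios to the driver control, m and q, and shortlist lines where q falls below 1/m. Since heat can itself limit compensation, choose those that repeat at 25°C with knockdown confirmed. The offset is untested with RNAi, so measure yours against wild type.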